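A swab from a sheep's nose collects mucus, debris and host cells along with any mycoplasma. Even after DNA purification, a PCR test for the bacterium can be negative on neat extract and positive on a tenfold dilution. Something in the extract, possibly abundant background DNA, holds the reaction back.

Chemists who collect chondroitin sulfate sugar chains by their charge collect nucleic acids too. These inhibit the enzyme used to trim the chains, leaving remnants too long for a routine mass spectrometry search to recognise. In both cases, the target goes unseen because of the company it keeps.

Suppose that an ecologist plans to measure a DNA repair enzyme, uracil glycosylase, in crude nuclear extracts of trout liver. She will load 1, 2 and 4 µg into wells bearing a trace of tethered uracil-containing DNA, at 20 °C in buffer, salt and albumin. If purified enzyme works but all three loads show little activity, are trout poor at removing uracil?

Again a mixture enters a reaction validated with clean material, so every increase in sample also increases any inhibitor. The glycosylase is the target, and the suspects are other nuclear proteins, which probably cover the tethered DNA. Proficient fish could look deficient.

With mammalian extract, activity on such plates is weak and falls above roughly 0.5 µg per well. Dilution, useful for the swabs, still leaves little signal. The remedy is unrelated DNA, added as a decoy. For trout this remains a suspicion, so she should run her series with and without 1 µg/ml herring sperm DNA, treating standards alike. If the decoy raises activity and makes it proportional to load while leaving standards unchanged, she should include it in every well.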